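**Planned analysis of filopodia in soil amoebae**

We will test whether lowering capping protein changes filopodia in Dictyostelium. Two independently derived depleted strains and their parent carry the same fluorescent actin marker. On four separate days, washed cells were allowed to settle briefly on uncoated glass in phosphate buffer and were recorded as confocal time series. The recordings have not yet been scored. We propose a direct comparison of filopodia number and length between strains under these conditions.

A filopodia count reflects a cell's attachment to its surface as well as its actin regulators. In fibroblasts spread on fibronectin, loss of capping protein can produce heavy stress fibers and enlarged focal adhesions without any visible gain in filopodia. Experiments of that kind need weakly adhesive substrates before a negative result can be trusted.

Our amoebae were recorded shortly after settling on bare glass in buffer. There was no matrix coating or serum to promote that strongly anchored state. We will therefore make the direct comparison with the existing recordings, as follows.

1. We will replace strain names with codes and include every isolated cell that stays fully within the imaged volume.
2. We will inspect the actin signal for saturation, since depleted cells may be brighter and their edges harder to locate.
3. We will project each stack so that protrusions above the glass are counted, consulting individual planes where structures overlap.
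4. We will score one frame per cell at a preset time after settling. Neighboring frames will show whether each structure grew outward or was left by a retreating edge, and only those that grew will count as filopodia.
5. We will record the number per cell and the distance from the cell edge to each tip. Lengths will be averaged within cells first.
6. For each day and each depleted strain, we will calculate the effect as the depleted mean minus the parental mean. We will report the average effect and its 95% confidence interval, using days as replicates.
7. We will present the two strains separately and check that they agree.

An increase, a decrease or no detectable change will each be reported as found. The conclusion will state that it concerns partial depletion in amoebae on uncoated glass in buffer.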